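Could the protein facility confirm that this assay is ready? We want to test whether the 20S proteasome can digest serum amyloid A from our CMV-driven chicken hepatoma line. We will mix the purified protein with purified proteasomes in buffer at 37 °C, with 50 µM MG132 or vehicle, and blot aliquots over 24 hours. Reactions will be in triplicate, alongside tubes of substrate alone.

Thank you for the details. Comparing bands across a broad perturbation can mislead if it also affects whether the detected protein appears at all. Some worm mutants lack a meiosis marker, for reasons still unknown, even though meiosis begins. Your dose and duration recall a similar trap: in living hepatoma cells, they can diminish the CMV-driven transcript and leave severalfold less protein in lysate and medium, where more was expected.

For that to happen, the protein must still be in production during treatment. Your tubes contain purified components, with no transcription or translation, and each begins with a fixed amount of substrate. Please run the assay as written. Express each band relative to time zero, and read proteasome-dependent loss that MG132 slows as evidence of digestion.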